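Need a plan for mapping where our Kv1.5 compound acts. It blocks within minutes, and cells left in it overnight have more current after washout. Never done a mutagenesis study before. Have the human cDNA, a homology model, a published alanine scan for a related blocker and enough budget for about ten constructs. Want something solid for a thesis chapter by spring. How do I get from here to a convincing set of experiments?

Map the block first, then use your best mutants to ask whether the overnight increase needs the same site.

1. Establish both effects in wild type while you clone. In HEK or CHO cells, step from -80 to +40 mV for about 300 ms every 10 seconds and measure the IC50. Time the washout too, since residual block will hide an overnight gain.

2. Choose seven mutants using the published scan and your model. The usual cavity candidates are T479A, T480A, I502A, V505A, I508A, V512A and V516A. Swap out any that expressed poorly in the scan. Add one outer pore comparison, such as R487V, and keep two constructs in reserve. Use a site-directed mutagenesis kit and sequence the whole coding region.

3. Screen at a concentration that blocks wild type by about 80%, with five or six cells each. Record activation and inactivation as well, because altered gating can weaken block without changing the site.

4. Get full curves for the best two or three. You want a shift of around tenfold or more with reasonably normal gating and expression. Spend the spare constructs on a double mutant or a different substitution if shifts are small.

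5. Treat wild type and your two best mutants overnight at four or five concentrations spanning their IC50s, since one high dose can saturate both. Compare current density with each construct's own vehicle, blinded, starting with about 15 cells per group across at least three transfections. Confirm key concentrations by surface biotinylation.

If both effects shift together, you have good evidence for a shared site. If only block shifts, the increase may arise elsewhere or depend on different residues in the same region, as seems to happen with mexiletine in Nav1.5. That may not hold for Kv1.5, but try your other cavity mutants overnight at one concentration before claiming a separate site. Either result still makes a chapter. If nothing shifts block, check that the published blocker loses potency in your hands, then use the spare constructs outside the cavity.

Allow roughly a month for cloning, two for block and two for overnight work. Transfect very little DNA, because large Kv1.5 currents cause series resistance errors.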